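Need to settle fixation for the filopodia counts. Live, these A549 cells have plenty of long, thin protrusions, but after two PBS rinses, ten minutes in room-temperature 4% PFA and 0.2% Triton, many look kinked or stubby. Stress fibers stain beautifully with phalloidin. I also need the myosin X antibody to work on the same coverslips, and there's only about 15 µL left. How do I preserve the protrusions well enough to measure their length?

Skip the PBS rinses and fix at 37°C in a cytoskeleton buffer. The likeliest cause is retraction and shear during rinsing, especially in PBS without calcium and magnesium. Next is slow crosslinking by PFA, which stress fibers tolerate much better than filopodia. A little glutaraldehyde helps with that, but may mask your epitope.

1. Prepare 4% methanol-free PFA in 10 mM MES pH 6.1, 138 mM KCl, 3 mM MgCl2, 2 mM EGTA and 320 mM sucrose. PHEM buffer is also fine if you have it.
2. Remove most of the medium, keeping the cells wet, and immediately run plenty of warm fixative down the well wall. Fix for 15 minutes.
3. Compare your current method, warm PFA, and warm PFA plus 0.1% glutaraldehyde, using phalloidin alone to save antibody. Quench glutaraldehyde autofluorescence with fresh 1 mg/mL sodium borohydride in PBS for seven minutes.
4. Permeabilize with 0.1% Triton for three minutes and wash without rocking. Checking the same cells by DIC or phase contrast live, after fixation and after Triton will show where any damage occurs. If it's the detergent, use 0.05% saponin, keeping it in the antibody solutions.
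5. Test myosin X on the two warm conditions. Block in 3% BSA, then use 30 µL of diluted antibody per 12 mm coverslip in a humid chamber. At 1:100, that costs only 0.3 µL each. Stain face up on Parafilm, since lifting inverted coverslips can shear protrusions.

Choose PFA alone if lengths match the live images, and include glutaraldehyde if it improves preservation while retaining myosin X puncta at the tips. If it kills the signal, try 0.05%. Failing that, measure lengths live on gridded coverslips, then fix in warm PFA and find the same cells after staining.

A two-minute live movie is also worth taking, because some of those long protrusions may be retraction fibers, which would inflate your counts.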